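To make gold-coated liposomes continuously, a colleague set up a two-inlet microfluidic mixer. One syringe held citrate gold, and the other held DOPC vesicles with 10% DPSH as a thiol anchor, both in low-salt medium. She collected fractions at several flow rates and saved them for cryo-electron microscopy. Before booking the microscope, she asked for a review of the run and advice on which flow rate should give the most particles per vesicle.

Expect mostly unattached gold at every flow rate. The phosphate on DPSH gives the vesicles the same negative charge as the particles, and faster mixing does not remove the repulsion that prevents Au–S contact. Change the vesicle feed to DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, and verify a positive zeta potential in the running buffer. Then tune the feed ratio to the highest loading without aggregation. Image a thiol-free version too, because DOTAP alone can hold gold against a membrane.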